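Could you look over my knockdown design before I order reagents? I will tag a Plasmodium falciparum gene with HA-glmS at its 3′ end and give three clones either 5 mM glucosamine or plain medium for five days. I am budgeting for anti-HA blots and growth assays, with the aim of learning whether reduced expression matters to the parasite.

Add the untagged parent, with and without glucosamine, and order an antibody against the native protein. Tagging alone more than doubles expression at pfut, so an impressive loss of HA signal can leave almost the parental amount. Whether your gene shifts needs checking, as the pattern across loci is unsettled.

Blot matched stages, normalise to tubulin, and divide each treated clone by the untreated parent. Follow every culture for three cycles, verifying that glucosamine spares the parent. If protein stays near parental levels, deplete further before judging the gene's importance.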